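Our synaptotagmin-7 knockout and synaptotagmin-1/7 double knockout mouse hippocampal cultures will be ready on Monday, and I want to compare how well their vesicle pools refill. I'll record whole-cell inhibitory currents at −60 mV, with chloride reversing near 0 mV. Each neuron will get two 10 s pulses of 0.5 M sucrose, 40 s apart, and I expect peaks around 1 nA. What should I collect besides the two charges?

Collect access resistance, the resistance from pipette to cell, before both pulses. In these mutant hippocampal cultures it roughly doubles between them, which by circuit theory should make recovery look too low.

With pipette capacitance cancelled, apply a −5 mV step 100 ms ahead of each pulse and divide it by the peak capacitive current. Tabulate both resistances and their ratio by genotype.

Next calculate voltage errors as current I times uncompensated resistance R. At 1 nA, 10 MΩ would cost 10 mV of your 60 mV driving force, V, and 20 MΩ would cost 20 mV. The rise is similar in single and double mutants, but whichever has larger currents should suffer more.

For errors that big, start by trying series resistance compensation, adjusted afresh for each pulse. How far the ratio is biased remains uncertain, so also convert each point to I/(1 − IR/V), using magnitudes, before subtracting steady current and integrating.

Report relative recovery at 40 s. If rises or errors differ between genotypes, keep only conclusions that withstand the correction.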